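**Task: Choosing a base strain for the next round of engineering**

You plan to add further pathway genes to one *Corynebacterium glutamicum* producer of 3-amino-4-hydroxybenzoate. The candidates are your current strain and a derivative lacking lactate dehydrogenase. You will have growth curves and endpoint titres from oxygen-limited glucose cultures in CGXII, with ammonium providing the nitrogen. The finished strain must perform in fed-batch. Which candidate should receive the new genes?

**What to expect.** The mutant will look weak, reaching perhaps half the parent's biomass, although the size of the gap is uncertain. Its titre is nevertheless higher. Choosing on growth would build all later work on the poorer producer.

**What to do.** Add urea, which improves the mutant's growth. Compare doses, because no best one is established. Culture both candidates with and without it, in replicate, at identical volume, agitation and aeration. Measure biomass, titre and by-products.

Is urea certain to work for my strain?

No. The evidence covers one Δldh strain in a lysine-producing background. Why urea helps is unknown, and its own effect on production is not established. Your side-by-side cultures will show what it does in your case.

**How to decide.** If the mutant grows better without losing titre, use urea for both candidates in fed-batch. If nothing changes, look for another limit, but retain a slow grower with a good titre. Put the new genes into the candidate with the better fed-batch titre and yield in the same medium.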